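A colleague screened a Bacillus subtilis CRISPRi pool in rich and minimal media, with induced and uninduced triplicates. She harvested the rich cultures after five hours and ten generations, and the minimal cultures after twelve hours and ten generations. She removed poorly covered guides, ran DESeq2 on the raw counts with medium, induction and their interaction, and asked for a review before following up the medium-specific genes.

The usual first choice is ~ medium * induction on raw counts, and it is right here. Extra correction becomes a concern when screens span different numbers of generations, because depletion may scale nonlinearly and create false interactions. Her cultures ran for different times, but both completed ten generations, so there is no generation gap to correct. She should keep her model, test the interaction against an effect threshold with adjusted P below 0.05, set aside guides at the count floor in both media, and confirm the leading hits in individual strains.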